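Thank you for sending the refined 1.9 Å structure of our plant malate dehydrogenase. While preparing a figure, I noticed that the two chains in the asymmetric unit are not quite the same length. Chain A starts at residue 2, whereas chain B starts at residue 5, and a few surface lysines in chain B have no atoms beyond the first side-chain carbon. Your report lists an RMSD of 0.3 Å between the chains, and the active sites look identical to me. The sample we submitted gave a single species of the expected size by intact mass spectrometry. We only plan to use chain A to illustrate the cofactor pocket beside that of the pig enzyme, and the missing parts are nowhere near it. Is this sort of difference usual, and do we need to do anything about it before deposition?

Yes, this is entirely usual, and the model needs no correction. The two chains have different crystal contacts, so a flexible terminus or surface lysine can be ordered in one and too mobile to model in the other. Your intact mass supports those atoms being present, and an RMSD of 0.3 Å means the chains are essentially identical.

At deposition, supply the full construct sequence for both chains, including any tag residues. The unmodelled residues and atoms will be listed automatically in the entry.

Chain A is a good choice for the comparison with the pig enzyme. Just name it in the legend and mention the 0.3 Å agreement, so readers know that it represents both copies.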